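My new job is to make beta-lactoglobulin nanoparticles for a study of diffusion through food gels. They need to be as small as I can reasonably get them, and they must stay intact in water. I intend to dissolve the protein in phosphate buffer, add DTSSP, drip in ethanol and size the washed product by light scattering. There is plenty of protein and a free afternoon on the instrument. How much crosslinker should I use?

Before choosing a dose, I should choose when to add it. My instinct is to use a lot early to stop growth, but DTSSP present during ethanol desolvation can make protein particles larger. I don't know whether this whey protein responds that way, and I have the material to find out.

I'll desolvate three matched aliquots with zero, low and high DTSSP. I'll pellet the zero-dose batch, sonicate it into buffer and fix it there, trying 5 mM DTSSP for one hour at 4 °C. Then I'll quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes, and pellet and resuspend it. All three will get the same sonication.

For each, I'll record the diameter and the fraction of starting protein recovered in the particles. If the unfixed pellet dissolves, I'll try the lowest early dose that preserves it. If diameter is flat or drops with dose, I'll turn to pH or protein concentration. If late fixation gives the smallest particles with acceptable recovery, that is how I'll make the supply for the gels.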